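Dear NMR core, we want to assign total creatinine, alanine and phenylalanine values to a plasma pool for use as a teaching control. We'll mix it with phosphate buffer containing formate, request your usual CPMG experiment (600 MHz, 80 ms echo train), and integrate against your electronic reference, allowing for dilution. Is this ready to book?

Your plan leaves the large molecules in the tube and silences them spectroscopically. That also silences part of the signal of whatever binds to them. Here the proteins will make metabolites read typically up to 30% low, so students who measure the true totals would appear to be wrong.

Book the run, but add a protein-free standard of those metabolites plus formate, matched in buffer, temperature and apodization. Rapid binding widens each surviving peak in step with its loss, so we can work backwards.

For each metabolite, fit one resolved line's width at half height. Subtract its width in the standard, then subtract formate's sample-minus-standard width difference, which accounts for shimming. Multiply the visible concentration by about 1 + 0.567 × this excess in Hz. An excess of 0.40 Hz, for example, gives 1.23. Label the assigned values as linewidth-corrected estimates of total concentration.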